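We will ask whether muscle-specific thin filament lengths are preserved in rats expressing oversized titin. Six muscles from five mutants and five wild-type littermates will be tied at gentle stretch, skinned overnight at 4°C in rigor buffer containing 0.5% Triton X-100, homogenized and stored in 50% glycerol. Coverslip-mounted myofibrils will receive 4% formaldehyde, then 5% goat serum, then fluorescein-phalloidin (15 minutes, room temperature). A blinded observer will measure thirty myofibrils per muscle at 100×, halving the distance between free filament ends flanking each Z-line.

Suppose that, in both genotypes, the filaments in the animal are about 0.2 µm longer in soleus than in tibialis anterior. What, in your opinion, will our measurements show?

Let's start with what glows. Phalloidin marks F-actin, so we see a band spanning each Z-line and ending at the filament tips. An extra 0.2 µm per filament widens that band by 0.4 µm, which we can readily measure.

Could formaldehyde distort this? We fix myofibrils already held by rigor cross-bridges and attached to glass. Even 5% shrinkage would only turn 0.20 µm into 0.19 µm. To erase the difference, soleus would need to shrink roughly 15% more than tibialis, or selectively lose staining over its last 0.2 µm. Neither is likely with identical handling. Fixation and nebulin can affect brightness along the filament, but the tips are accessible, and we are measuring their position.

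What if opposing tips meet? We would then measure half the sarcomere length, and even identical filaments could appear different through unequal stretch. Stretching the muscles and measuring free ends addresses this, provided we see a clear central gap. With that gap, equal filaments would give equal readings.

We should therefore find soleus filaments about 0.2 µm longer than tibialis anterior filaments in both mutants and wild types. Absolute lengths may carry a small shared offset from fixation and edge placement, but the muscle difference should survive.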